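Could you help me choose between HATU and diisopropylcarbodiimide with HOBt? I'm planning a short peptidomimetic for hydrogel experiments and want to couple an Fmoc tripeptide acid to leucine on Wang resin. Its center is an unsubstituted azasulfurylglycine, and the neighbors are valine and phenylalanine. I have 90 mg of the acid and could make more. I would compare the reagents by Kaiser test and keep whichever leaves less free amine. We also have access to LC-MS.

Protecting the fragment matters more than that choice. When its sulfonyl-bound hydrazide nitrogen is unsubstituted, such an acid can attach mainly its N-terminal residue. The amine is still consumed, so your comparison could reward a product missing two residues. The evidence is limited to an alanine and D-phenylalanine fragment on lysine-loaded Rink amide, which makes this a risk for your materials rather than a certainty.

By default, remake the fragment as its Alloc tert-butyl ester. Put Fmoc on that nitrogen using 1.3 equivalents of Fmoc-OSu and 1.5 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, then 18 hours at room temperature), allowing for losing about a third. Cleave the ester in 1:1 TFA/dichloromethane for 1.5 hours. Couple for 18 hours in DMF with 1.25 equivalents each of acid, diisopropylcarbodiimide and HOBt, and cap.

Your existing 90 mg deserves a check first. Confirm that it contains no protected N-terminal amino acid, couple some to 5–10 mg of resin, cleave and run LC-MS. Use the rest only if intact product forms in good conversion.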